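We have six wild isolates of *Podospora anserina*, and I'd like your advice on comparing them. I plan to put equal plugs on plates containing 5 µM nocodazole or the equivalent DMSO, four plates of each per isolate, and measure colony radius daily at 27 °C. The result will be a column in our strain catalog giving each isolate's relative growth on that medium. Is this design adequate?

Yes, it is. The dose needs special attention when a conclusion assumes that microtubules are gone. In live imaging of this fungus on inverted agar blocks, bundles remain at up to 175 µM nocodazole and largely disappear at 350 µM. That is a qualitative picture, and not every lab gets the same result, so such experiments need their own dose check with a tubulin reporter.

Your catalog will report growth on a specified medium. That number is valid whether or not the hyphae retain bundles, so you need neither a reporter nor a higher dose.

Pour the plates from one batch of medium, with equal DMSO throughout. Take plugs from actively growing margins, and shuffle plate positions in the incubator. Measure along two perpendicular axes, and fit radius against time over the linear phase. Divide each isolate's rate on nocodazole by its rate on DMSO, and repeat on another day to estimate variation. Go ahead at 5 µM, and label the column as relative growth at that concentration.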